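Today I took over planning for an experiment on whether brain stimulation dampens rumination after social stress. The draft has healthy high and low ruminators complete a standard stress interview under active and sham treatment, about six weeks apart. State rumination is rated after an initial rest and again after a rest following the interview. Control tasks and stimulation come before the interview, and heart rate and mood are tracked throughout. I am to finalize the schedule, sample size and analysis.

The same people face the interview twice, and the outcome depends on their ruminating both times. I cannot count on that. Among high ruminators, the share reliably exceeding an early baseline can go from something like 40% to a few percent, while heart rate, stress and negative mood keep responding. Lost novelty is a possible explanation, though unproven.

My first proposal will therefore be parallel groups with one interview each. If the crossover must stay, I will prespecify a between-group test of visit one and power it accordingly. My simulations will let the second mean change be zero or negative.

The schedule needs another rumination rating right before the interview. About one high ruminator in three may end visit two reliably under the initial score, and I might mistake that for relief when the drop came before any stress. The initial rating stays, since it and the final rating follow rests that I can match.

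For each baseline I will compute reliable change as (post − pre) / (SD × √(2 × (1 − r))). SD is the baseline standard deviation, r is the scale's reliability, and the denominator stays the same across visits. Within each visit and trait group, I will count people above 1.96, below −1.96 and between, remembering that noise supplies about 2.5% at either end.

Next I will compare starting scores, since a higher start at visit two would hint at anticipation. I will also plot raw ratings by visit and put order in the model. If the treatment difference flips with order, I should suspect the visit.

Only if neither baseline shows a mean rise or increases beyond chance will I conclude that visit two offered little to prevent.

My expectations come from one laboratory's mostly young, female volunteers, and the early drop is uncertain for second visits specifically. Piloting both exposures would let me check.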